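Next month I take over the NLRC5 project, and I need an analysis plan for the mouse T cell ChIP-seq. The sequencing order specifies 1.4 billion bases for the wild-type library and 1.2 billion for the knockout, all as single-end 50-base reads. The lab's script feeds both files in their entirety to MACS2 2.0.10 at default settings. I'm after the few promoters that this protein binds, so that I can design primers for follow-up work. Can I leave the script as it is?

Those billions are bases, so I should convert them first. Dividing by 50 gives me 28 million ChIP reads and 24 million control reads.

I do remember a trap with this protein and this software. Past 300 million reads, against a much smaller knockout, the default call drops real sites and returns about half as many peaks as random 30-million-read subsets. With a library like that, I would compare five subsets with the full call and verify the missing sites independently.

But I won't even have enough reads to fill one such subset. Whether the loss comes from unequal depths or from very high depth alone, my order creates neither condition. An NLRC5 library of this size can be called whole, and cutting it down would just weaken my signal.

If only a few peaks come out, I won't assume that q = 0.05 is too strict. I'll look over the likely promoters in the browser for faint sites, then design the primers. The script stays unchanged, and all the reads go in.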